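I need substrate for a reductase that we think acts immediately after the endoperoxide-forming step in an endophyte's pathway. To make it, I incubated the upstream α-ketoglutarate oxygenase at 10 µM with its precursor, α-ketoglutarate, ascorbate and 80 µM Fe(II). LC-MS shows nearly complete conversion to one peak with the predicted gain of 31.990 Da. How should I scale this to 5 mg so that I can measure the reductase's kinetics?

Before scaling up, repeat the reaction with no added iron, using oxygenase purified without chelators so it retains its metal. Run your current recipe alongside. Surplus Fe(II) can rearrange an endoperoxide without changing its mass, so you might be preparing the wrong substrate for your reductase. Evidence for this in enzyme assays is limited, so compare retention times after an acid-free quench. If omitting iron gives a different peak of equal mass, scale that condition and confirm the structure. If the products match, keep your recipe. If turnover stops, titrate iron up to about one equivalent per enzyme.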